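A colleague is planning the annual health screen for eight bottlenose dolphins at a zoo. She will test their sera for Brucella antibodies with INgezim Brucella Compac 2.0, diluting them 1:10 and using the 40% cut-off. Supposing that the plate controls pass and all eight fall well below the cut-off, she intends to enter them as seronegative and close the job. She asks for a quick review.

Her plan is sound. The trouble with this kit at 1:10 is that it adds positives, wrongly flagging about one in fifteen zoo dolphins thought to be free of brucellosis. That is why 1:20 is recommended for dolphins, and a reactor at 1:10 would have deserved another look. In the case she describes, however, nothing reacts. There is no false positive to remove, and repeating the plate with more dilute serum would gain her nothing. She should record all eight as seronegative and close the job.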